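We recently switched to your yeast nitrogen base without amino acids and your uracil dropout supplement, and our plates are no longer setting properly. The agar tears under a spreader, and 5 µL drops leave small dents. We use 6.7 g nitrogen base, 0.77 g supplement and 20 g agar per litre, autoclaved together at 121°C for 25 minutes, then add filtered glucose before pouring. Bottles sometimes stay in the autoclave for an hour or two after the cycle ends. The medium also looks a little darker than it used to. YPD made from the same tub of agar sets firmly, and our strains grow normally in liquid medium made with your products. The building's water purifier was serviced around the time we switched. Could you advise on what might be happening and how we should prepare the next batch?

The likeliest cause is acid hydrolysis of the agar. Nitrogen base is acidic and weakly buffered compared with YPD, so autoclaving it with agar and leaving it hot weakens the gel and can darken the medium.

For one litre, autoclave 20 g agar in 500 mL water at 121°C for 15 to 20 minutes and remove it promptly. Dissolve the nitrogen base, supplement and 20 g glucose to 500 mL, filter sterilise, and warm to 55°C. Combine with the agar at that temperature and pour. If you must autoclave them together, first adjust to pH 5.8 to 6.0 with NaOH.

The purifier is unlikely to be responsible if your firm YPD used the same water. Should plates remain soft, try bottled purified water and send us the lot numbers and medium pH.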